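When mating pheromone brightens a yeast reporter, a hurried reader concludes that its promoter has been induced. However, pheromone can raise reporter protein per cell whichever promoter drives it, by an unknown mechanism. Raw brightness therefore exaggerates induction and can conceal repression.

Recovery of the cholesterol-esterifying enzyme ACAT is similarly exaggerated in intact cells. Cholesterol gathers near the inhibited enzyme, and washing out the drug releases a burst of product. In both assays, treatment changes how much signal a given amount of the underlying activity yields.

Consider a worked case.

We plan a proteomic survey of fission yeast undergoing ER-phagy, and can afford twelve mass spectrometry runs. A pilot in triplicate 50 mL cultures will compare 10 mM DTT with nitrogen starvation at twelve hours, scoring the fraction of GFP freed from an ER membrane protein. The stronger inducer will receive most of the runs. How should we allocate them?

The allocation rests on a signal that cells must process, and a treatment that alters processing will seem to alter the pathway. Here, vacuolar digestion corresponds to reporter accumulation or cholesterol supply. Those cases read high, but DTT can inhibit vacuolar proteolysis, so this one probably reads low. Reporter that arrives and stays whole is scored as undelivered, and the survey could be spent on the weaker inducer. Evidence for outright reversal is thin, and unlike the pheromone boost, this bias has no established correction.

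Allocate the runs after a pilot that needs no digestion. Treat fusion-defective fsc1Δ cells both ways for twelve hours, alongside untreated cells. Fix with 1% glutaraldehyde and 4% potassium permanganate for electron microscopy. In more than 50 cells per condition, count double rings, which are autophagosomes enclosing membrane. Image vacuolar delivery in wild-type cells too, and give most runs to the treatment with greater capture and delivery.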